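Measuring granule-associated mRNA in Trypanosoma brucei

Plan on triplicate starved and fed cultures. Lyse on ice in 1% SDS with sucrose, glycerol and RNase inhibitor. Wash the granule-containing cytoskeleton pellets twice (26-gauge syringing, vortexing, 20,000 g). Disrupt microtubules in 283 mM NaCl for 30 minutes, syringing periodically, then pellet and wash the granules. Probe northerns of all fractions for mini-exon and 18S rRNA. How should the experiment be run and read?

Ordinarily, more mini-exon signal in starved than fed pellets, with little 18S rRNA, would indicate mRNA recruitment to granules. Salt, shearing and washing might reduce that signal, but the decisive loss comes earlier. Even on ice, 1% SDS denatures proteins, dissolving both the granules and the microtubule cage that traps them. Both RNAs will appear mainly in the first supernatant, leaving nearly empty pellets in starved and fed samples alike.

Replace SDS with 1% Triton X-100, follow a granule marker such as DHH1 through the fractions, and treat the recovered mRNA share as a minimum. As written, the protocol cannot measure granule-associated mRNA.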